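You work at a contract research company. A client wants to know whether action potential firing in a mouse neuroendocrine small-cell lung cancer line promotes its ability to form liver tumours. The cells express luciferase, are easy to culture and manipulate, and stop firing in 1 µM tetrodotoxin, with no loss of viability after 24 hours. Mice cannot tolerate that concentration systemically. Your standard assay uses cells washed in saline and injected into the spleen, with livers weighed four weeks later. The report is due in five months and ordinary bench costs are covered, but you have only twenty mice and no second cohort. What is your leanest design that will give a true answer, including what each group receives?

The saline wash removes more than medium. Tetrodotoxin binds reversibly, so pretreated cells would probably resume firing around the time of injection and remain excitable for four weeks. A day of silence might leave a lasting effect, but unchanged liver weights would be uninterpretable, with every mouse spent. Toxin left in the inoculum would simply disperse. The silencing therefore has to travel with the cells and survive division.

Deleting a sodium channel would be direct, but several isoforms may support firing, and identifying them costs time. Inducible or chemogenetic systems add doxycycline or a ligand, with their own effects and dosing gaps. Constitutive Kir2.1 needs no drug and should hold the cells below threshold. Eight to ten weeks for construction and validation, followed by four in mice, fits the deadline.

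The vector also brings integration sites, selection, protein burden and a potentially immunogenic marker. A non-conducting Kir2.1 in the same backbone matches these, and polyclonal pools avoid clonal differences in tumour formation. That mutant can inhibit native Kir2 channels, so the control cells must be shown to fire. Active Kir2.1 also changes resting potential and could simply make cells sick. Viability can be checked beforehand, although a contribution from hyperpolarisation itself remains possible.

Luciferase and splenic surgery are shared by both groups and should not bias the comparison. Liver weight is coarse, but it is your established endpoint. A third group would cost more precision than it adds information.

Randomise ten mice to pooled cells stably expressing Kir2.1 and ten to matched non-conducting Kir2.1 cells, without tetrodotoxin. Inject equal numbers by your standard method and weigh livers blind at four weeks. Before injecting, confirm by patch clamp that only the controls fire, and check that viability is comparable. I am fairly confident this will reveal a substantial effect of sustained electrical silencing, though a small one could be missed.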